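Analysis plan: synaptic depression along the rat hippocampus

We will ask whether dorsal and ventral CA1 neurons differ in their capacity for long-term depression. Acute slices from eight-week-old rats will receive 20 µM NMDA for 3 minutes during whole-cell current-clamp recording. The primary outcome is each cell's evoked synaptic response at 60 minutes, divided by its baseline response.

Induction will end with an immediate 5-minute chase of the antagonist APV at 100 µM, which still permits depression. The bath will contain 1.3 mM Mg²⁺ and 1 mM ascorbate throughout. Washout alone can leave some neurons irreversibly depolarized, probably through lingering NMDA, and excluding them could restrict our comparison to resistant cells. Each region's depression will be estimated against time-matched controls given only APV. Because this precaution rests on qualitative observations in mice, we will pilot it in rats and report how many cells fail to repolarize in every group.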